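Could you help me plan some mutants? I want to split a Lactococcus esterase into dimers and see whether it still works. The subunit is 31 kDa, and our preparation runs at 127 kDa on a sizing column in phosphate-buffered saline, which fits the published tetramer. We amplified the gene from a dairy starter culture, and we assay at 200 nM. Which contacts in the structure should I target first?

First weigh the unmutated enzyme by methods that do not depend on shape, because every mutant assumes that the tetramer exists in your tube. Columns respond to hydrodynamic size and dilute the sample, so even a 186 kDa hexamer could appear at 127 kDa.

Use native mass spectrometry in ammonium acetate from about 0.2 to 20 µM, treating abundances as relative. Compare the lowest concentration with mass photometry near 100 nM in your assay buffer, which may miss the monomer. Read samples immediately after dilution and again later. Changing proportions mean exchange, and your enzyme could already be dimeric in the assay. An unchanging mixture suggests trapped species.

Meanwhile, align your starter culture's sequence with the crystallised one. A single gained or lost cysteine can reorganise an assembly. Run SDS-PAGE with and without reductant, and if linked dimers appear, repeat the native measurements with DTT.

If tetramers dominate under assay conditions, target the contacts between the crystal's dimers. Otherwise, identify the real interfaces before ordering primers. Weigh each mutant in the same way.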